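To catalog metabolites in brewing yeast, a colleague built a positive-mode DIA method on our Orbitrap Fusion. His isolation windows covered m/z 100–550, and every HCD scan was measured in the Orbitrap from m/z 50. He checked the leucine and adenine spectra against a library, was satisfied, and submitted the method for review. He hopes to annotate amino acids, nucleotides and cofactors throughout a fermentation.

Leucine and adenine are too light to validate this method. The Fusion can underdetect HCD fragments at more than about five times the scan's first mass, here around 250. Both test compounds sit below that, whereas flavin mononucleotide, at 457, could lose much of its upper spectrum.

I recommend 85 as the general first mass, which moves the approximate ceiling to 425. Because he wants amino acid fragments at 70, 72 and 84, he should also acquire the windows below 250 from a start of 50, and validate that arrangement.

Reports from elsewhere are inconsistent, so he should confirm the benefit here. He can measure leucine, AMP and flavin mononucleotide standards from 50, 70, 85 and 100 without altering collision energy or ion filling. Rising absolute signals for heavy fragments and precursors would implicate the scan range. The lowest start that retains the needed ions is the one to use. Energy tuning comes next, followed by mirror plots of the heavier compounds over the range shared with their references.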